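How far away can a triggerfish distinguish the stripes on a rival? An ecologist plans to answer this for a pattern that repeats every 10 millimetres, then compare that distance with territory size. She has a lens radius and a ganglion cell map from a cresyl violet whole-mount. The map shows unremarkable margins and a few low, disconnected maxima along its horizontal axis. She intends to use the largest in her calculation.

The viewing distance inherits any error in peak density, so the work starts with the original slide. Low, disconnected maxima can arise when vitreous stays attached over the meridian and keeps a continuous streak from staining properly. The margins can look normal regardless. A peak two to three times too low shortens the predicted distance by roughly 30 to 40 percent, which could wrongly put a neighbour's stripes out of sight.

Compare cell staining along the axis with that at the margins. If the axis is washed out, obtain a new mount, carefully freed of vitreous and evenly stained. The map alone cannot prove this fault, and separate maxima that recur among well-stained cells are credible.

From a sound mount, take peak density D in cells/mm². Set f to 2.55 times lens radius in millimetres and a to arctan(1/f) in degrees. Acuity A is √D/(2a), and a 10-millimetre cycle is resolvable to about 0.57A metres. Present this as an anatomical estimate, since behavioural acuity is usually poorer. An undercounted peak sets no maximum distance.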